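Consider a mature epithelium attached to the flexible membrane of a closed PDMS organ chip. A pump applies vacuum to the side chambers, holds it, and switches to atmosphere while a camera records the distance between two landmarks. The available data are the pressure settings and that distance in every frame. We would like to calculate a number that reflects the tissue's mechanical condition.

Judging by stretch amplitude would make healthy and damaged tissue look alike. To see why, model the device (d) and tissue (t) as parallel springs k and dampers η under load F:

F = (k_d + k_t)ε + (η_d + η_t)dε/dt.

At steady strain, ε = F/(k_d + k_t). Since k_d dominates, the tissue effectively disappears.

Venting sets F to zero, so strain decays exponentially with retardation time

τ = (η_d + η_t)/(k_d + k_t).

Dividing by the bare device's τ₀ = η_d/k_d gives

τ/τ₀ ≈ 1 + η_t/η_d.

Stiffness has cancelled, leaving damping. For thick, mature tissue this ratio can be around one and a half, falling toward one with damage.

In practice, verify that strain is linear in pressure, release sharply from 10% stretch, and collect at least ten frames per second for five seconds. Fit ε_rest + A·exp(−t/τ) beyond any instantaneous step. Obtain τ₀ after trypsinization with the same pneumatics, so that both measurements include the same lag.

The ratio does not give a Young's modulus. The mechanism is inferred and findings differ among laboratories, so test whether τ − τ₀ exceeds your own measurement scatter.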